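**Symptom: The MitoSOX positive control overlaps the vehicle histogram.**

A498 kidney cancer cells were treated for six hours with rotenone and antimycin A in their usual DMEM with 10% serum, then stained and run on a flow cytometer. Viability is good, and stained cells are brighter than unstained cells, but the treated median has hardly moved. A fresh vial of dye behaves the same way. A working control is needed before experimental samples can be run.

**Likely cause:** Glucose can keep glycolytic cells near baseline through hours of inhibitor exposure, possibly by sustaining ATP and NADPH. Higher doses are unlikely to help.

**Remedy:** Deliver the inhibitors in glucose-free medium. Expect the combination to give a large shift where either change alone does little.

1. Prepare glucose-free DMEM with normal glutamine and cystine, preferably with dialyzed serum.
2. Add 0.5 µM rotenone and 100 µM antimycin A. That is a lot of antimycin, so also try 1–10 µM and keep the lowest effective dose.
3. Rinse the cells twice with warm PBS and treat for 4–6 hours.
4. Stain for 30 minutes with 5 µM MitoSOX in glucose-free buffer. Standard HBSS contains glucose.
5. Wash and acquire promptly with a compatible viability dye.

**Verification:** This fix has limited support and does not work in every lab. Run vehicle and inhibitors in both media, and compare the median fluorescence of live cells.

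**Caution:** Cells rich in SLC7A11 can die within this window without glucose. Use the shortest exposure that gives clear separation.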